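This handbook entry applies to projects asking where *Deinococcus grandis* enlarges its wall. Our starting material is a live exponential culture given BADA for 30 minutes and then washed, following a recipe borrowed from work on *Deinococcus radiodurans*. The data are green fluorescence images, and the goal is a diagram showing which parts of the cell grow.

1. Check septa against Nile Red before interpreting brightness. In live *D. radiodurans*, this pulse labels peripheral wall but leaves growing septa essentially dark, so brightness alone misplaces growth.
2. Inspect each channel immediately after washing. Evidence for that pattern is thin, and your species may differ.
3. If septa are red-only, grow the washed cells for one doubling. Provided that growth is normal and BADA stays put, green identifies the original periphery.
4. Compare green and red-only lengths at matching stages, excluding newly built septa, because an increase identifies which original region expanded.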